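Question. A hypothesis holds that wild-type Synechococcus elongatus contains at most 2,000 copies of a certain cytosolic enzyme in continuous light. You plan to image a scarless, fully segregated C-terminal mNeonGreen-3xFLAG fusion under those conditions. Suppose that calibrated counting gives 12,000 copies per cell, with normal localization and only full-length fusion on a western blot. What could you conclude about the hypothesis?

Model answer. A labelled protein is being used as evidence about its unlabelled form, and labelling can itself shift abundance. In this species, the sparse evidence indicates that this tag reduces levels by around half, so an uncorrected count probably understates the wild type.

Such a bias could overturn the conclusion only if removing it brought the estimate down to the proposed ceiling. Here the count is already six times that ceiling, and allowing for the loss moves it further away. With no loss, the wild type has about 12,000 copies, and with the usual loss, about 24,000. The hypothesis can be rejected on the count as it stands, without measuring the tag's effect.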